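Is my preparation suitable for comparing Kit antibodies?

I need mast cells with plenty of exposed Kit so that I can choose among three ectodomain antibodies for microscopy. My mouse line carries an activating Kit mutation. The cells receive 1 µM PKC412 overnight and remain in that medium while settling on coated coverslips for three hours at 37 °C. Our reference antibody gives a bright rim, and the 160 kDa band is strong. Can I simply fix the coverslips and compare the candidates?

Best answer: A quick verdict that mutant Kit always needs endocytosis inhibitors would have you discard a perfectly good preparation.

The difficulty arises when someone tries to trap kinase-active Kit by blocking clathrin alone. The receptor appears to take a raft route instead and is depleted in roughly three hours. The remedy there is simultaneous treatment with 50 µM Pitstop 2 and 1 µg/mL filipin. Not every lab sees the same behaviour, so you would need to test the drugs singly and together, checking both location and the mature band.

Your cells are in PKC412 throughout. Inhibiting the kinase already retains Kit at the surface, and you have imposed no clathrin block to divert it. Kit signalling is switched off, but an ectodomain stain does not require it. The rim and the mature band mean what they seem to mean, so carry on normally.

1. Leave PKC412 in the medium until fixation, using one batch of cells for all candidates.
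2. Fix in 4% paraformaldehyde for 20 minutes, then wash with PBS.
3. Block without detergent, since you want to see external epitopes.
4. Apply a dilution series of each candidate. Include the reference antibody, matched isotype controls and, if available, Kit-negative cells.
5. Wash, add the appropriate fluorescent secondary antibody, wash again and mount. Prepare a secondary-only coverslip too.
6. Image with identical settings, avoiding saturated pixels and choosing fields without looking at the Kit channel.
7. Measure rim intensity, subtract the matching control value, and pick the antibody and dilution that best separate specific staining from background.

Repeat the comparison on a fresh batch before ordering a large amount. Keep the reference stain in each run, particularly if you change cells, because the PKC412 exposure needed for retention ranges from about 4 to 24 hours depending on the line.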